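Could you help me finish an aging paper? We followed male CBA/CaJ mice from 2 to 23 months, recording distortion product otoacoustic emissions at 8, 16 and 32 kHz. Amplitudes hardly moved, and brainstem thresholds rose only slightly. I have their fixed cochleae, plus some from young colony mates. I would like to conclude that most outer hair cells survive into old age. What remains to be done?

Dissect those cochleae before claiming survival. Old mice can emit almost normally with half to three quarters of the corresponding outer hair cells gone. Evidence for that magnitude is limited to one strain's males, so let your tissue decide.

Stain whole mounts with phalloidin and anti-myosin VI. Count outer hair cells per 100 micrometers from apex to base, especially at your 8 and 16 kHz places, because loss can begin apically. At each position, report 100 × old density / mean young density. If low counts hold in neighboring fields, believe them despite the steady emissions.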